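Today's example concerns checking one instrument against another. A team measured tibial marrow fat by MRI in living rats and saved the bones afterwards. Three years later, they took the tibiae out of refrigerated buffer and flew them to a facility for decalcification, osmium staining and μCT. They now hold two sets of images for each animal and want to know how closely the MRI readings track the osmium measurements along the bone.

It is tempting to plot one measurement against the other straight away. But MRI saw the marrow in life, whereas μCT saw whatever remained years later. Stored, flown mouse tibiae can split through the proximal cortex and shed marrow. Proximal and total fat then read low, although distal fat looks normal. Here, you might blame MRI for a fault in the reference, and good distal agreement would not protect you.

Start by recording storage time, transport and processing batch for each specimen.

Then comes the decisive step. With animal details and MRI values concealed, set the display to reveal the decalcified cortex and examine every bone in cross-section, especially the proximal shaft. Look for a parted wall with marrow absent or spilling out. Neither a fine vascular canal nor weak staining qualifies. Assign intact or ruptured status before interpolation can close the outline.

Now segment the cavity. Proximal runs from the growth plate to the tibia-fibula junction, and distal lies below it. Using a single osmium threshold, multiply the positive voxel count by voxel volume. Divide that fat volume by marrow volume and multiply by 100 for a percentage. Vacated space remains in the denominator, so this repairs nothing.

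Tabulate ruptures by group, sex and handling. Among comparable animals, set ruptured against intact bones in each region. Leakage predicts lower proximal and total values with similar distal ones.

Judge proximal and total agreement from intact bones only. Admit undamaged distal regions if the comparison justifies it, plot ruptured bones separately, and state each sample size. Where a group has no intact bones, its proximal and total values are lower bounds, because no correction factor is established. If unfixed opposite tibiae were frozen, Adipoq and Fabp4 expression offers a rough independent check.

The evidence is limited, comes from mice, and does not disentangle storage from flight. Your inspection tells you whether these rats are affected.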